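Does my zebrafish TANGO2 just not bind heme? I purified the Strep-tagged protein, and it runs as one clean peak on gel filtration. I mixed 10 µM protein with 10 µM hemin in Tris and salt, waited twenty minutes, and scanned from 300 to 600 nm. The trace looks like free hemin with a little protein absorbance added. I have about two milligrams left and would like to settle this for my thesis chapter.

You cannot tell yet. With ferric hemin, a TANGO2-family protein can need over four hours to show a Soret peak, while reductant can make it appear sooner and grow larger. That timing rests mainly on one bacterial homolog, so measure yours. Repeat the mixture with and without 5 mM fresh DTT, keep both dark at 20 °C, and scan immediately, at 30 minutes, and hourly for six hours. Subtract equally aged, buffer-corrected hemin-only and protein-only controls for each condition. Watch near 412 nm, and let the plateau set the incubation for any titration.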